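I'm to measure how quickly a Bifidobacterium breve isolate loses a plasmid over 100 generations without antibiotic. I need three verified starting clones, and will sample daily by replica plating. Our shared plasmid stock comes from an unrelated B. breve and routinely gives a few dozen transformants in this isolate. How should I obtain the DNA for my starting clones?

That stock takes one strain's markings past another's defences, which can reduce survival on entry. Foreign methylation can even perform worse than none, probably by attracting additional cutting. It may well be costing colonies here.

But that affects only how many clones I get, and a few dozen covers the three I need. As the plasmid replicates, the donor's methylation is diluted away and replaced by the isolate's. By the time I have a colony, its source can't influence the loss rate.

I'll use the shared stock, streak three transformants on selective plates, verify their plasmids, and start the antibiotic-free passages.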